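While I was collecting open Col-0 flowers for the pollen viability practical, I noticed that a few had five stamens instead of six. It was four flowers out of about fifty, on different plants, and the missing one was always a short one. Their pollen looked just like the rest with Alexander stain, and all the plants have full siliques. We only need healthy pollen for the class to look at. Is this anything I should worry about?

No, there's nothing to worry about. Wild-type Col-0 quite often makes flowers with five stamens, and occasionally four, and it is usually the short lateral ones that are missing. Four in fifty, scattered across plants, is ordinary variation. Normal Alexander staining and full siliques show that the pollen is healthy, so use those flowers along with the rest.

For the practical:

1. Pick freshly opened flowers that morning, allowing two or three per student, and keep them in a covered dish on damp paper.
2. Include some buds just showing white petals, because their undehisced anthers keep the grains together and give the best whole-anther view.
3. Stain a few slides beforehand as spares, since whole anthers take longer to colour than loose pollen. Grains with intact cytoplasm turn magenta, while aborted ones stay green and look shrunken.

Expect almost every grain to be magenta, so have a picture of aborted pollen handy for comparison.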